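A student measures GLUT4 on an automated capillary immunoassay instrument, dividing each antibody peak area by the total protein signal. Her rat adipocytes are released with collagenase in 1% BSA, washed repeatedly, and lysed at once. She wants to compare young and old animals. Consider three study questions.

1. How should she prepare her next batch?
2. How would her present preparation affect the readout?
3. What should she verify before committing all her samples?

1. She should omit BSA throughout, starting with the collagenase solution, then wash three times and lyse. Rinsing cannot be trusted to remove albumin once it has been added.
2. Capillaries count leftover albumin as total protein just as membranes do, which depresses normalized GLUT4. Nonspecific antibody binding can also create a misleading peak near the target.
3. She should confirm cell recovery, because support for unchanged yield is limited. Dividing one fat pad between both preparations lets her compare yields and see which peaks coincide with BSA.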